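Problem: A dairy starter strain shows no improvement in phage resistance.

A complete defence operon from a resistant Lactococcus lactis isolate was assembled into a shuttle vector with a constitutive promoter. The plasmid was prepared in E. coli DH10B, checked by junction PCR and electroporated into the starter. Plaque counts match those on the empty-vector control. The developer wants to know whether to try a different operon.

Sequence the entire plasmid from several clones first. A cloning strain that tolerates an expressed defence system poorly can yield only broken copies, which may still pass junction PCR. If you find different inactivating mutations, change the first host. Transform a fresh assembly directly into a strain known to maintain the active operon, even at lower efficiency. If none is known, try several, including the starter, and compare their fractions of intact, protective clones. Evidence for this effect comes from BREX in E. coli, so let those checks decide whether it applies here.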